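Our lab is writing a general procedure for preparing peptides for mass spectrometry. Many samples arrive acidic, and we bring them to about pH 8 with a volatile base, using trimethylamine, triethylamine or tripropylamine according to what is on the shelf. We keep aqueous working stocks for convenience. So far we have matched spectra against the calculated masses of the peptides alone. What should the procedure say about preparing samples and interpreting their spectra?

It should require pretreating the base, because trialkylamines can contain aldehydes that form Schiff bases with peptide N-termini. Matching only unmodified masses overlooks these products. Buying new reagent, distilling it or keeping the pH mild does not guarantee protection, and aqueous stocks may worsen with age.

Have users blend n-propylamine into the base at 7–9 mol% of the trialkylamine, then let it stand at room temperature for 20 minutes before use. For samples destined for amine-reactive labeling, consider another base, since n-propylamine competes for the label.

Searches should allow a variable N-terminal addition of 12.000 Da for trimethylamine, 26.016 Da for triethylamine or 40.031 Da for tripropylamine. Divide by charge to find the m/z offset. Confirm hits by accurate mass and by b ions that move while y ions stay put.

Yields at millimolar base concentrations are not established and may be low. Measure yours by running one peptide without base, with untreated base and with pretreated base. To examine a stock directly, use headspace GC-MS, since proton NMR can miss these traces.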